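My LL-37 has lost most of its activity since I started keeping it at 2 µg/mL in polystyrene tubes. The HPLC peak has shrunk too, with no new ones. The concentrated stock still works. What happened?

Your LL-37 has most likely stuck to the tubes. It is cationic and amphipathic, so it adsorbs readily to polystyrene, and at 2 µg/mL the walls can take up much of what you added. A shrinking peak with no new ones fits this well, whereas degradation would usually produce extra peaks.

Discard the dilute solutions. Keep the stock at around 1 mg/mL in single-use aliquots in low-binding polypropylene, ideally at −80°C, and dilute just before use with as few transfers as possible. If your assay tolerates it, 0.01% acetic acid with 0.2% BSA is a standard diluent that limits losses. Include a diluent control, and leave BSA out of HPLC samples. Glass also binds the peptide, so watch your autosampler vials.

To confirm, prepare 2 µg/mL in polystyrene and low-binding tubes, store them as usual overnight, and compare peak areas with a fresh dilution. Rinsing an emptied old tube with 50% acetonitrile containing 0.1% TFA may also recover the missing peak.

The same loss can happen in your assay plate, so use polypropylene there too if you can.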